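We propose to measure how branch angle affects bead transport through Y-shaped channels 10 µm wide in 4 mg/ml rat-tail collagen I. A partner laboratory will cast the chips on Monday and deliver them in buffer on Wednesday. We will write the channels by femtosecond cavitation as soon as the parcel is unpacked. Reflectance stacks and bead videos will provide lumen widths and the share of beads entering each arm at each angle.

Most people would mount the chips on arrival and start writing, and that is the right course here. Timing becomes a problem when this collagen is written directly after thermal gelation, because cell-sized channels then close along with the collapsing bubbles. A hydrated day between setting and writing prevents that. Our chips will have spent about two days in buffer by Wednesday, and their age counts from gelation, regardless of when they reach us. The plan therefore includes no holding period and no comparison of gel ages.

One chip from the shipment will be used to find the dose that gives 10 µm lumens at the working depth. Each remaining chip will carry every branch angle. After the bubbles disperse, we will measure both arms by confocal reflectance and film fluorescent beads of approximately 0.5 µm passing through each junction. The outcome will be the number entering the side arm divided by the number entering either arm, compared across angles within each chip. Writing will begin on Wednesday upon delivery.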